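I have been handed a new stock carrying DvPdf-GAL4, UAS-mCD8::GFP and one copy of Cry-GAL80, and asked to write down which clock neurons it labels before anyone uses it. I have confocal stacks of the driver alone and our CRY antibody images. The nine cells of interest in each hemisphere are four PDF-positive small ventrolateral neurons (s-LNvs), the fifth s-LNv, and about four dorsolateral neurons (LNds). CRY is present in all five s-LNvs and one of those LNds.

The usual approach is to cross out all six CRY-positive cells, but that assumes each makes enough GAL80. GAL80 works by binding GAL4, so strongly driven cells can escape.

With this pairing, I should expect to lose only the fifth s-LNv and the CRY-positive LNd. The PDF-positive s-LNvs keep GFP despite containing CRY, and the roughly three CRY-negative LNds apparently keep it too. That pattern rests on qualitative imaging, with weaker support for the LNds, and too little GAL80 is only the likely explanation. I need to see it in our flies.

I will image this exact genotype beside siblings lacking GAL80, co-staining for PDF and PER so that I can identify cells that have gone dark. One missing soma could be counting noise, so I will also score fibres. Those from the two repressed cells should vanish while the PDF-positive dorsal projection persists.

If anyone needs the PDF cells excluded, I will add Pdf-GAL80, which does block this driver there, and image again. The stock label will list what I observe.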